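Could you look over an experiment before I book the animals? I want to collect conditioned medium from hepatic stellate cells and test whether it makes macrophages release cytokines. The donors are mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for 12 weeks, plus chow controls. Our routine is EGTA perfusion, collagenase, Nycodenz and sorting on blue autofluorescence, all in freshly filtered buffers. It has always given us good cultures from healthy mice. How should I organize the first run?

Change the buffers first. CDAHFD preparations can be contaminated every time despite technique that keeps chow cultures clean, probably because gut bacteria are already in the liver. Filtering solutions cannot reach them, and your macrophages could respond to bacterial products.

1. Perfuse with plain EGTA buffer. Supplement every subsequent solution, including gradient, staining and sorting buffers, with 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin. Keep antibiotics in the culture medium too, because sterility is not assured.
2. Pilot one CDAHFD mouse, one chow mouse and a buffer-only well, inspecting daily. Growth confined to the diet culture implicates the tissue, which you can examine by liver 16S qPCR.
3. Perfuse 50 mL of 375 U/mL collagenase I with 2 U/mL dispase at 6 mL/min. Mince, incubate for 25 minutes at 37°C, spin at 600 g for 15 minutes and discard the fat. Wash in PBS before Nycodenz, since Gey's solution can lose cells.
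4. Decide whose secretions you want. About a third of the diet gradient cells will be enlarged, droplet-rich and green under 488 nm light, and your blue gate may mix them with quiescent cells. Set a green gate against chow and use a 100 µm nozzle at 25 psi.
5. View 561 nm side scatter linearly and check trial gates by microscopy. Favor medium scatter and distinct droplets, because opaque, diffusely bright cells are probably damaged.
6. Plate that day from manual counts, as sorter events overstate yield. Allow for roughly a quarter of a million cells per liver, with a fifth dead.
7. Co-stain for desmin, CD45 and F4/80. The green cells appear to be stellate cells but share features with macrophages.

These working doses are untested for effects on week-long cultures, so give controls identical treatment. Antibiotics do not remove endotoxin, so assay the conditioned medium for it before interpreting cytokine release.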